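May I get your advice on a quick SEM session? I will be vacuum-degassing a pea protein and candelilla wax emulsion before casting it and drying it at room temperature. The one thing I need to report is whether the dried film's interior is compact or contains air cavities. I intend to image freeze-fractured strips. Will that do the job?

Freeze the strips thoroughly in liquid nitrogen before snapping them, since a clean break keeps cavities from being smeared shut. Mount them edge upward, coat them, and survey the full thickness in several pieces.

Fracture SEM can mislead with these films when an unlayered image is taken to prove that the wax is dispersed. You are asking only about compactness, and it is sufficient for that, so you need no stained sections. Go ahead with the session, and report a compact interior if the fields are dense and free of cavities.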